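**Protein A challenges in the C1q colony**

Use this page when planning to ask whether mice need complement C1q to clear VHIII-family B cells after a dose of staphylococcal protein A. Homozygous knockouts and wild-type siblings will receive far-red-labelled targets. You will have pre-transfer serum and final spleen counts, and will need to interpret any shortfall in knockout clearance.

1. Immunoassay total, subclass and protein A-binding IgG. Clearance needs IgG, and subclasses support it unequally, so counts alone cannot implicate C1q. Matching sera send you to C1q add-back or acute blockade.
2. Where sera differ, arrange challenge and vehicle groups in both genotypes, with and without supplementation, so each condition has a baseline.
3. Inject 1 mg of human polyclonal IgG intraperitoneally 24 hours before transfer to provide a shared supply. Avoid monoclonal VHIII-family IgG2a, which risks rapid death on challenge.
4. Inject 1 mg of endotoxin-free protein A intraperitoneally four hours after transfer. Count splenic targets after another 72 hours.
5. Compute 1 − (treated recovery / mean vehicle recovery) within each condition.

*Can I count on this working in our mice?*

Expect it to, because human IgG approximately doubles depletion in C1q knockouts, restoring the normal response. What it leaves open is whether C1q ordinarily helps. If your gap remains, proceed to add-back. If it disappears, write "not required with this IgG supplied".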